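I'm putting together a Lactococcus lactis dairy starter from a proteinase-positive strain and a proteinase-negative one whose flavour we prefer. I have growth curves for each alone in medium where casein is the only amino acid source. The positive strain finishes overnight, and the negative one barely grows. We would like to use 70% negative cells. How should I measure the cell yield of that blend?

The usual overnight comparison with the positive strain would confuse delay with lost yield. Your negative cells live on peptides their partners release, which could slow growth or sharply limit it. In Bacillus on protein, 80% non-producers can stall both strains. Reports from other systems conflict, with some mixtures catching up or yielding more, so check yours directly.

Inoculate identical vessels with 0, 20, 50, 70 and 90% negative cells, keeping total cells constant. Repeat at low and high casein. Count each until it plateaus, then compare final yields and the time needed.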